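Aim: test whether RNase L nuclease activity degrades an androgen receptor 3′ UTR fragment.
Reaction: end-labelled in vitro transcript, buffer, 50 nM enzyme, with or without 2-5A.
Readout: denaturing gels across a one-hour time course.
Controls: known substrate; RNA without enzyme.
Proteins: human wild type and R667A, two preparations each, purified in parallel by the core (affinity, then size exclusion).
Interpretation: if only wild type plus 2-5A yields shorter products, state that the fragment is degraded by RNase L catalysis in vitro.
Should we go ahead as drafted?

An end-labelled transcript is typically used at low nanomolar concentration, so 50 nM enzyme is likely to be comparable to it or in excess. RNase L responds to nanomolar 2-5A, and once it is activated, an hour allows ample opportunity for cleavage after the UU and UA sequences common in a 3′ UTR. One cut is enough to shorten a labelled molecule. A false negative from insufficient activity is therefore unlikely, and the known substrate would expose inactive enzyme or activator.

Contamination deserves more attention. A nuclease present at just 0.1% of the enzyme concentration would be at 50 pM, potentially enough to degrade the RNA within the hour, and two chromatography steps cannot guarantee its absence. However, ordinary contaminating nucleases do not require 2-5A, so they would also cut in the wild-type reaction without activator. A nuclease introduced with the 2-5A would cut in the R667A reaction with activator. Contaminated buffer or spontaneous hydrolysis would show in the RNA incubated alone. None produces the required pattern.

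To mimic a positive result, a contaminant would have to depend on 2-5A and accompany both wild-type preparations while missing both mutant preparations purified in parallel. The obvious 2-5A-dependent candidate is host RNase L, if the expression host has any, and that would still be RNase L catalysis. An accidentally damaged mutant preparation is also a weak alternative, since there are two, and the activator dependence of wild type provides separate evidence. Binding without cleavage cannot generate shorter bands on a denaturing gel.

Excess activated enzyme may cut many single-stranded RNAs, so the result would not establish preference for this fragment or regulation of the receptor transcript in cells. The proposed statement claims neither. It says only that RNase L catalysis degrades the fragment in vitro, which is what dependence on both the activator and an intact nuclease domain would show.

The experiment should go ahead as drafted, with the stated interpretation.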